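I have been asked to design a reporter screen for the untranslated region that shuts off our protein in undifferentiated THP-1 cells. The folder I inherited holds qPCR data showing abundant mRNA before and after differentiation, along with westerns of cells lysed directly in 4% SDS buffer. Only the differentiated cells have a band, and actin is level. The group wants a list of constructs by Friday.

My screen depends on that blank lane, yet SDS alone can leave protein unrecovered, and actin would never tell me. Before cloning, I will lyse equal pellets from both states with and without 300 mM NaCl in the buffer, sonicate and heat them alike, and blot them together. Salt might uncover weak expression and boost the positive lane too. The precedent is only RGC-32, so I need to see for myself. If the gain repeats and knockdown confirms the band, I will switch buffers, then ask whether there is still a shortfall for translation or turnover to explain.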